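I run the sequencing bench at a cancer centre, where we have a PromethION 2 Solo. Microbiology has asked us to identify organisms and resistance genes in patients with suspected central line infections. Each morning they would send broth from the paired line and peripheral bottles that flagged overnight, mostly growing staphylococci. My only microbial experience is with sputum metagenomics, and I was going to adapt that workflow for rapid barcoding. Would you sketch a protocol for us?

The important words in your message are "flagged overnight". Unlike sputum, this material has been enriched by incubation, and usually about two thirds of its DNA is microbial already. Any host-depletion stage in your sputum workflow should therefore be dropped.

With a human base fraction h, depletion can at most multiply useful output by 1/(1−h). That is a hundredfold for a specimen that is 99% human, but only about 1.6-fold for yours. Depleted broth can also give contaminated DNA that rapidly disables nanopores, and bead cleaning may not rescue it. A larger flow cell uses the same kind of pore.

Here is the protocol I would pilot.

1. Ask for 1–1.5 mL per bottle, drawn within roughly a day of the signal.
2. Extract it as received with QIAamp BiOstic Bacteremia, including the kit's pelleting, bead beating and inhibitor removal. Do not add selective lysis, washes or even a gentle spin to remove blood cells.
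3. Record fluorometric concentration and both absorbance ratios.
4. Whenever A260/230 is under 2.2 or A260/280 is under 1.8, purify with 1.8× AMPure XP and retest. Hold back anything still impure, because pooled samples share the pores.
5. Start with 200 ng per barcode and about 12 samples. Those are MinION figures, so follow the PromethION loading instructions and adjust batch size to your yield.
6. Run without adaptive sampling, whose early benefit reverses within hours, and subtract human reads during analysis.
7. Identify the species, then continue until its sequenced bases divided by its genome size reach 25 before reporting resistance genes. Microbiology must still test susceptibility.

Experience with this approach comes mainly from BACT/ALERT bottles on MinION, and some laboratories do deplete successfully. Begin with a few bottles and negative controls, measure h, follow pore survival, and check your identifications against routine culture.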